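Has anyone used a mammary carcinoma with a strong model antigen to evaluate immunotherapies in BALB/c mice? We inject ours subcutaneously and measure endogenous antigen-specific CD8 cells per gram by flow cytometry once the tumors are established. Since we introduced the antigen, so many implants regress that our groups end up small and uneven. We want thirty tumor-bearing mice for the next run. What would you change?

Your new antigen probably provokes CD8 cells to kill the graft before it establishes, and raising the cell number leaves that response intact. A brief CD8 depletion at the outset can produce tumors in all recipients. It need not cost you your readout. Roughly three weeks later, endogenous CD8 cells are back, plentiful in the tumor and positive for exhaustion markers, most likely because antigen is still being supplied.

This is supported by just one pancreatic model, so begin with a small comparison against isotype antibody, scoring take, growth and infiltration. Then proceed as follows.

1. Obtain a validated depleting anti-CD8, for example 2.43. Thirty doses come to 6 mg, plus some spare.
2. Give each mouse 200 µg intraperitoneally on the day you inject 2.5–5 million cells subcutaneously. Give no further doses. Handle every arm this way except the undepleted controls.
3. Test blood a few days later for depletion and weekly for recovery, choosing a stain that the injected antibody does not obstruct.
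4. Begin treatment or harvest near day 21, postponing within humane endpoints if recovery lags.
5. Measure PD-1, CD39, LAG-3, TIGIT, Ki67, CD44, CD62L and multimer binding. Expect mainly CD44-positive, CD62L-negative cells. Include CD4 and Foxp3 to capture regulatory cells.
6. Report tumor take, CD8 cells per gram and peptide-induced interferon gamma, since cells with exhaustion markers may still function.
7. Put undepleted mice through each therapy as well. Compare their responses, and CD103 on their tumor-specific CD8 cells, with those of depleted mice.

For evaluating therapies, step 7 is essential. Normal counts do not guarantee normal responses, and a short blockade of immunity at implantation can prevent subsequent cures by radiation plus anti-CTLA4. Starting that pair three weeks after anti-CD8 has not been tested, so check this risk before calling any treatment ineffective. Do not use these mice to study initial priming, natural rejection or time points before recovery.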